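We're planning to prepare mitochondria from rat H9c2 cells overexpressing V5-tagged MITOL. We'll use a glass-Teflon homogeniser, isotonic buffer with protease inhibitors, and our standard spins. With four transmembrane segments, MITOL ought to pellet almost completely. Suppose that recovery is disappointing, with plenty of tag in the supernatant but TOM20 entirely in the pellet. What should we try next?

The usual suspect would be mitochondria that were shredded or failed to sediment, but those would carry TOM20 into the supernatant too. I'd look at the interval between breaking the cells and separating their contents, when everything is still able to react. Any such interval lets the original form give way to something else, however sturdy it seems. Chemists encounter this when a normally stable trifluoromethyl group turns into a carboxylic acid during weeks of crystal growth in wet solvent. The structure they solve then belongs to a compound made in the vial.

Your soluble MITOL might equally be made in the tube, in which case you'd wrongly blame the construct for poor targeting. In HeLa cells, a substantial portion of tagged MITOL can come off mitochondria during fractionation, leaving TOM20 behind. The ATPase p97 probably extracts it, and protease inhibitors wouldn't prevent that. Whether your rat cells do likewise needs testing.

Split the next harvest, and homogenise half with the p97 inhibitor NMS-873 at 10 µM and half with vehicle. Keep both cold, remove nuclei, and spin promptly at 3,000 × g and then 100,000 × g. Blot equal cell equivalents and divide the final supernatant's signal by the sum of all three fractions. A lower share with inhibitor would point to release after lysis. Its benefit alone isn't established, so if nothing changes, titrate it and test whether release grows as the homogenate stands.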